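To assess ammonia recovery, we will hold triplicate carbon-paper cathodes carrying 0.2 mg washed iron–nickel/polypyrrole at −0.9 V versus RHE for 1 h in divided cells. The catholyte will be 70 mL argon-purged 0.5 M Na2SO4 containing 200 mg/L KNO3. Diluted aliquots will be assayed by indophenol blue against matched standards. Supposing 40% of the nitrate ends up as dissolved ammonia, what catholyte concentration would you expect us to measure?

Let's put the nitrogen budget on the board. Potassium nitrate is 101.1 g/mol, so 200 mg/L is 1.98 mM, and our 70 mL holds 138 µmol. Converting 40% gives 55 µmol of ammonia, containing 0.78 mg of nitrogen. At eight electrons each, we need about 43 C, or 12 mA over the hour, which is plausible for such an electrode.

Could the catalyst or the surroundings add enough ammonia to matter? Polypyrrole is roughly 21% nitrogen, so even if the whole 0.2 mg were polymer and every nitrogen became ammonia, we would gain only 3 µmol, about 5–6% of our figure. Actual release from a washed composite will be far smaller. Air, water and reagents might contribute a few micromolar, as a rough estimate, whereas we would need about 80 µM to shift the answer by 10%. Neither source competes with the nitrate here.

We should also consider loss. The unbuffered catholyte will turn alkaline, so some ammonia could leave with a continuing argon stream, and some could cross the divider. That would matter if 40% described everything formed, but our supposition is that 40% ends up dissolved, which we take to mean in the catholyte, so we have nothing further to subtract.

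We should therefore measure about 0.79 mM after correcting for dilution, which is 13.5 mg/L as NH3, or 11.1 mg/L as ammonia nitrogen. A ten- to twentyfold dilution gives about 0.7–1.3 mg/L NH3, suitable for indophenol blue against our matched standards.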